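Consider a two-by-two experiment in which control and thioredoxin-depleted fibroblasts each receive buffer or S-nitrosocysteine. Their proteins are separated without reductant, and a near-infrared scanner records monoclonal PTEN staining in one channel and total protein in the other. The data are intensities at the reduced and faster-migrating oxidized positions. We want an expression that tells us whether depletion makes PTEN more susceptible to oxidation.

The natural first choice is oxidized/(oxidized + reduced). To see what it measures, let P be PTEN per unit total protein, f the oxidized fraction, and k the signal per unit of reduced PTEN. Let e be the relative detection efficiency of oxidized PTEN.

After total-protein normalization, the reduced signal is R = kP(1 − f), and the oxidized signal is ekPf. The ratio becomes ef/(1 − f + ef), which tracks f correctly only when e = 1. S-nitrosocysteine can create a poorly recognized form, making e small and the ratio misleadingly low.

R contains no e. With P constant, 100 × (1 − R_treated/R_buffer) therefore gives percent loss of reduced PTEN. Calculate it separately for each background and compare.

To check P, split lysates among vehicle, 20 mM DTT and 20 mM ascorbate for 30 minutes at 25°C in darkness. DTT should bring treated and buffer samples to the same signal, kP. Failure of demonstrably active ascorbate to do so supports a disulfide.

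Evidence for poor detection is narrow, so test your antibody by comparing summed bands with the DTT signal.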